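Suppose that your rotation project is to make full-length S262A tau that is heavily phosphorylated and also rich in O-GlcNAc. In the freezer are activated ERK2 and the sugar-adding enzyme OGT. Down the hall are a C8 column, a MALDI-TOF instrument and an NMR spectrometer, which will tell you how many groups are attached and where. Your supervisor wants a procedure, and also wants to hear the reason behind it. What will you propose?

Many of you will start with the kinase, because heavy phosphorylation gives about 1.4 times as much glycosylation. But OGT still won't finish the job, so you will want to enrich the product. C8 does that for unphosphorylated tau. With phosphorylated tau, on the limited evidence we have, MALDI-TOF shows no enrichment.

Why? We don't know. Perhaps the mixture of modified forms prevents separation. Perhaps some separation happens, and the varying phosphate counts hide the sugar's mass. Tell your supervisor that both are only possibilities. You can check your own material by glycosylating phosphorylated and unphosphorylated portions alike, fractionating each, and measuring sugar per protein by click labeling, which needs no mass resolution.

Meanwhile, here is a route that works. Mix 0.83 millimolar tau, 10 micromolar OGT and 10 millimolar UDP-GlcNAc at pH 7.6, and leave it at 31°C for three days. Heat to 75°C, spin, and load the supernatant on C8. Run from 21.5 to 41 percent acetonitrile in 0.1 percent TFA over 25 minutes. Look across the peak for steps of 203 daltons, confirm by click labeling, and save the richest fractions.

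Give the others a second chance: lyophilize, desalt, glycosylate and fractionate again. You will end up with about a third of your tau, averaging two sugars, with serine 400 about 60 percent occupied.

Now bring in ERK2 and Mg-ATP, with tau at 100 micromolar, for five hours at 37°C. Heat, spin, desalt and lyophilize. Compare it with a sugar-free control, counting phosphates at 80 daltons apiece and checking sites by NMR. Expect about 17 to 19 phosphates either way, although a serine holding sugar cannot take one. ERK2 fills serine 404 completely, whereas with brain extract the sugar would lower phosphorylation there by nearly a third.

Nobody has established that this order gives better final yield or occupancy. It does give enrichment you can verify, so propose sugar, column, then kinase.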